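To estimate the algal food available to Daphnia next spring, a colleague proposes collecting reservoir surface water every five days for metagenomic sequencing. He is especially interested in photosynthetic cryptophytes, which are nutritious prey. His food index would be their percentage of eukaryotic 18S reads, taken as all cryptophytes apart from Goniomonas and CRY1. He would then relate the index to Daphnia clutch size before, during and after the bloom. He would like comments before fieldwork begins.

The main weakness is that the index could show a good supply of algae when there is very little. In Římov Reservoir, pigmented cryptophytes are close to absent before the bloom, yet cryptophyte reads are mostly assigned to Cryptomonas and Teleaulax/Plagioselmis. The commonest surface eukaryotes then bind a cryptophyte probe but display no plastid, and only a small part of them are CRY1. Total cryptophyte read shares can also give similar heights to a large and a small peak of photosynthetic biovolume. He should find out how far this carries over to his own reservoir.

In addition, Daphnia feed on an amount of algae per liter, whereas a percentage shifts with the rest of the community. I recommend these changes.

1. He should fill a bottle from each DNA water sample, add Lugol's solution and keep it away from light.

2. He should count and measure plastid-bearing cryptophytes in settling chambers. Summing cells per liter times mean cell volume across size classes gives the biovolume on offer.

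3. He should test the index on six to eight dates, beginning ahead of the bloom and finishing after its decline. Both the counts and the filtered reads must be converted to shares of one set of taxa within one size range. If they keep in step, reads can describe relative abundance, with a count now and then. If they part, the photosynthetic curve comes from microscopy.

4. Should he want a separate record of cells without plastids, he can fix more water with Lugol, formaldehyde and thiosulfate, transfer it to 0.8 µm filters within 24 hours, and store these at −20 °C. After CARD-FISH with CryptoB and Cry1-652, he would score labeled cells for plastids and report each category relative to DAPI-stained eukaryotes.

Fieldwork should go ahead with the extra bottles, and clutch size should be analyzed against the biovolume of plastid-bearing cryptophytes.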